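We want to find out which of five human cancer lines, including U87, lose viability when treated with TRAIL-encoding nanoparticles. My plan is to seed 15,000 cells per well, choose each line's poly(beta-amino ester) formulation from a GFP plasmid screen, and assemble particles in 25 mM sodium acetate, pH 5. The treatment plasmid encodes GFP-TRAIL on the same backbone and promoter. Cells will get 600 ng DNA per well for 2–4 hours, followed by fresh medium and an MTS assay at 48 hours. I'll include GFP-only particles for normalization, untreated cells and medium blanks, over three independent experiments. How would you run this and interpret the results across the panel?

I start with what MTS and a medium-change protocol assume: attached, growing cells whose dye reduction tracks their number. U87 and most solid-tumour lines fit, although U87 can clump and lift, so I'd change medium gently. Seeding 15,000 cells in a 96-well plate could bring fast growers near confluence, but that would have to flatten the signal substantially to hide strong killing. A quick cell titration will confirm the linear range.

Could the polymer or acetate masquerade as TRAIL toxicity? Both are present in the GFP-only wells, so normalization largely removes their contribution. I'd worry only if those wells lost more than roughly 20–30% of the untreated signal.

Unequal delivery matters more, because even optimized formulations will transfect the lines differently. TRAIL can kill neighbouring cells, so death needn't match the transfected fraction, but a barely transfected line can't be called resistant. I'd measure delivery with GFP-only particles, since cells killed by GFP-TRAIL drop out of the count.

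I'd therefore run it as planned, using fresh particles and matching polymer dose and exposure within each line. Subtract the blanks, divide GFP-TRAIL by GFP-only, and report that alongside transfection efficiency and GFP-only viability relative to untreated cells. A reproducible fall identifies a responsive line. Little change despite good delivery suggests resistance, which wouldn't surprise me for U87, while little change with poor delivery is inconclusive. The ranking describes response to these nanoparticles, and a recombinant TRAIL titration would help if you also want intrinsic sensitivity.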